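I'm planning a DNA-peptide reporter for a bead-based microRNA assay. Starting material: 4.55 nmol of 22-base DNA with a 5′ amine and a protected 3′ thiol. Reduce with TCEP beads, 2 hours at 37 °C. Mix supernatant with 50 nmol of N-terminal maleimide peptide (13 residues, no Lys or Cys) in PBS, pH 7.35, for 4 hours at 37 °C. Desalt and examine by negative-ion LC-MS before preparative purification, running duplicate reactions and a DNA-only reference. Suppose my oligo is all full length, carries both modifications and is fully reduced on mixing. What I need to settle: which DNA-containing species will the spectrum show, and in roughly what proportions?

Your maleimide is in about elevenfold excess over DNA. If the thiol is protected as the usual disulfide, reduction also releases 4.55 nmol of a small thiol that stays in the supernatant. That consumes some peptide, but still leaves roughly 40 nmol spare after conjugation, and the TCEP stays behind on the beads. Assuming a volume of a few hundred microlitres, thiol addition should finish within minutes, well ahead of reoxidation or maleimide hydrolysis.

The leftover maleimide then has four warm hours in which to attack the 5′ amine. However, an alkylamine with a pKa above 10 is only about 0.1% unprotonated at pH 7.35. To modify half of it with roughly 0.1 to 0.2 mM maleimide would take an apparent rate constant near 0.3 per molar per second, whereas I would roughly expect a tenth of that or less. This suggests a few percent at most under such conditions, rising if your reaction is much more concentrated. Because the thiol reacts first, amine attack would show up as DNA carrying two peptides, so it could not hide under the desired mass.

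The succinimide linkage can also open by hydrolysis, adding 18 Da. For an ordinary N-alkyl maleimide this takes on the order of days, so four hours should give only a minor satellite, which is still a useful conjugate.

Expect the spectrum to be dominated by the 1:1 conjugate, linked through the 3′ thiol with its 5′ amine free, at the mass of the reduced DNA plus the whole maleimide peptide. As a rough estimate, it should make up 90% or more of the DNA, including perhaps 5 to 15% in the +18 Da form. The double adduct should range from undetectable to a few percent, with little or no free DNA or disulfide dimer. Deconvolute the charge states, count sodium and potassium adducts with their parent, and use the 260 nm trace for proportions. You can proceed to purification as planned.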